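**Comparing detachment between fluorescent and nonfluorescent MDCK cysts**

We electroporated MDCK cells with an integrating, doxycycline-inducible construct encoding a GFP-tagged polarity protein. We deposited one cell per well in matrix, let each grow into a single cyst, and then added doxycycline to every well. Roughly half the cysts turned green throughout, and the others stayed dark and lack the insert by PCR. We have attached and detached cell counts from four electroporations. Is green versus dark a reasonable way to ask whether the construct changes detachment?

**Best answer**

Cells without a transgene can still respond to it when they share junctions, matrix or medium with cells that express it. In a mosaic spheroid they may even do most of the detaching, so that a construct which promotes escape appears to prevent it. That is when you need separate control-transfected cultures as the baseline for each cell class.

Each of your wells holds a single cyst descended from one cell. A dark cyst has no expressing neighbors and receives no medium from a green one, so that route of influence is absent. Your proposed comparison is reasonable, and I would run it this way:

1. Call each well green or dark using one threshold, with the PCR result confirming the dark group.
2. Check that both groups were scored at the same time after induction and under the same definition of detachment. Exclude dead cells and debris by the same rule, ideally without seeing the GFP channel.
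3. For each cyst, divide the number of detached cells by the total counted, including those still attached.
4. Look at cyst size and plate position in both groups. If they differed before induction, compare like with like.
5. Within each electroporation, average the fractions for green cysts and for dark cysts, then subtract dark from green. A difference remains usable even if the dark cysts shed nothing.
6. Plot the four differences and give their mean and confidence interval. If you want a test, use a paired one on the electroporation means. Cells from one cyst are not independent replicates.

Clones vary, so include all eligible cysts instead of choosing a few representative ones. A difference reliably above zero means that cysts expressing the construct shed more, and one reliably below zero means that they shed less.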